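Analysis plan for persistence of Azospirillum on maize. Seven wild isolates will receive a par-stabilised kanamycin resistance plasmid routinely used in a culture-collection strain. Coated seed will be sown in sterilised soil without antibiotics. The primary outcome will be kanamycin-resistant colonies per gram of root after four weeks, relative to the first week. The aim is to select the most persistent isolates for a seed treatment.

Selective plates miss cells that have lost their plasmid. Some wild Rhizobium strains lose a par-stabilised marker that a reference strain retains, and our isolates might do likewise.

Each will therefore be grown separately for about 20 unselected generations and plated nonselectively, with about 100 colonies patched onto kanamycin. Declining isolates will also be tested using colonies recovered without kanamycin from singly inoculated roots. Where retention approaches 100%, the primary outcome will stand. Elsewhere, counts will be reported as lower bounds, and we will attempt strain-specific identification of nonselectively grown colonies before excluding any isolate.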